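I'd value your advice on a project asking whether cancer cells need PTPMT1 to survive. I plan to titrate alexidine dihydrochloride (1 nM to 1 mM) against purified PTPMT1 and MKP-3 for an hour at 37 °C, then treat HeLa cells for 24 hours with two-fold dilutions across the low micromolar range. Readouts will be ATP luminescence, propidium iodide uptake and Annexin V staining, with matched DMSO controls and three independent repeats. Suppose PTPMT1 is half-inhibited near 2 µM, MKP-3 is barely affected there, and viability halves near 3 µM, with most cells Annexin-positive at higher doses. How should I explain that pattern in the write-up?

The match between 2 µM and 3 µM would point to PTPMT1 only if alexidine had no other likely way of killing cells at those concentrations. However, it is a cationic bisbiguanide antiseptic with two hydrophobic tails. It binds anionic lipids and can disturb membranes, including mitochondrial ones, in this same low micromolar range. It is also likely to accumulate in mitochondria and bind serum proteins, so the concentration in the medium says little about what the enzyme encounters.

Your controls don't separate these explanations. Sparing MKP-3 shows selectivity over one phosphatase, and DMSO accounts only for the solvent. Direct membrane or mitochondrial damage would also lower ATP, admit propidium iodide and give Annexin V staining, either through apoptosis or because Annexin enters leaky cells.

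To test dependence, deplete PTPMT1 with independent siRNAs or CRISPR, then rescue with resistant wild-type versus catalytically inactive enzyme. To test the drug's mechanism, ask whether changing PTPMT1 levels shifts the killing curve. Unchanged killing in cells lacking the enzyme would show that it acts elsewhere.

For now, I would write: “Alexidine inhibited purified PTPMT1 in preference to MKP-3 and killed HeLa cells at similar concentrations. Because it can also damage membranes and mitochondria in this range, these results do not establish that death resulted from PTPMT1 inhibition or that HeLa cells require the enzyme.”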